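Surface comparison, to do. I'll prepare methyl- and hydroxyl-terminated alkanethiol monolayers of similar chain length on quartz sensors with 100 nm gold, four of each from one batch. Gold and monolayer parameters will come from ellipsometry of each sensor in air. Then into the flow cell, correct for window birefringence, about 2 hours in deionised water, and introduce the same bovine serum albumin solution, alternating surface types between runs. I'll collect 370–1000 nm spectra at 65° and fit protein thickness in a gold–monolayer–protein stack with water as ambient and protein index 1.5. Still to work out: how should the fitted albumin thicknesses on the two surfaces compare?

If this comparison came out wrong despite good fits and a sound window correction, I would look first at carrying the air calibration into water. The hydroxyl surface holds a little water and contamination in air, which may be counted as monolayer, while the methyl surface may have a very thin region of depleted water once immersed. Your model would assign either change to protein, and alternating runs would not remove an error tied to surface type. However, these offsets are likely to amount to roughly a few tenths of a nanometre, and both would tend to lower the fitted thickness. Reversing the ranking would take a differential error of around a nanometre or more. Substantial trapped gas on the methyl surface could do that, but it is unlikely with careful filling and degassed water. You can check by fitting the last spectrum before albumin enters, which should give nearly zero protein, and referencing each run to it.

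The fixed protein index is the other consideration. For such thin films, ellipsometry mainly measures thickness multiplied by index contrast, and a hydrated albumin layer probably has an index below 1.5. Your values will therefore be equivalent compact thicknesses, with each nanometre representing roughly 0.9 mg/m². Different hydration on the two surfaces would affect their physical heights, but would barely disturb the comparison of adsorbed amounts.

I would expect a clearly greater fitted thickness on the methyl monolayer. Albumin adsorbs and spreads readily there because contact releases water from hydrophobic surfaces, whereas binding to the hydroxyl surface means displacing favourably bound water. Rough expectations are 1 to 3 nm on methyl and a few tenths to about 1 nm on hydroxyl, depending on concentration, pH and salt. The plan should resolve that difference, and values smaller than an albumin molecule simply reflect hydration, flattening or incomplete coverage.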